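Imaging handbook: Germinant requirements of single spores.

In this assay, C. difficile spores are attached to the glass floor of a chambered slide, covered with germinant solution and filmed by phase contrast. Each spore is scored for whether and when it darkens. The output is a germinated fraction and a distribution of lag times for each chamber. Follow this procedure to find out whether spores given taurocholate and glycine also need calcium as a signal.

A spore that fails to darken may lack either a signal or something its machinery needs, and calcium appears to serve as both. It acts as a co-germinant from a few tenths of a millimolar upward, while low-micromolar amounts seem necessary for germination to proceed at all. A movie made in calcium-stripped solution cannot tell you which was missing.

1. Mount ∆dpaAB spores. Wild-type spores discharge calcium dipicolinate and can stimulate others nearby. Judge each mutant spore against its own first frame, since these spores start less bright.
2. Fill the reference chamber with 0.2% taurocholate and 50 mM glycine in ordinary buffer, and label it "no added calcium." This step matters most because it preserves the trace supply. Add no chelator, and avoid Chelex, which might also deplete that supply, although this is untested.
3. Fill a second chamber with the same solution plus 5 mM CaCl2 to show the effect of the signal. If reference spores germinate too, even slowly, that signal is dispensable.
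4. Film ∆cspC spores to reveal apparent darkening from focus drift. Also film ∆dpaAB spores in 1% taurocholate with 10 mM glycine, since their reduced glycine sensitivity can make a healthy batch seem unresponsive.
5. In fresh reference chambers, vary EGTA from 0 to 50 µM, with most doses between 2 and 10 µM. Choose the smallest that stops most spores, often around 5 µM, so that the add-back stays far below signaling levels.
6. Film four chambers containing no addition, that EGTA dose, equimolar CaCl2, or both. A block that calcium at least partly reverses supports a trace requirement. If calcium alone stimulates germination, this dose leaves the roles unresolved.
7. Report a probable cofactor role at most, because its target is unknown and EGTA captures other metals. Never call the reference response calcium-independent.
8. Retitrate for your own setup, because these doses derive from one strain background in HEPES/NaCl at pH 7.5.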